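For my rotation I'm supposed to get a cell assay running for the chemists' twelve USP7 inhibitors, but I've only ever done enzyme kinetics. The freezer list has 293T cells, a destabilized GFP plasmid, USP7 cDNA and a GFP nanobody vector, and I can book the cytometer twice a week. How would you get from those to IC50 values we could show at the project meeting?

I'd fuse USP7 to a weakened version of the nanobody so that it rescues the destabilized GFP, then measure inhibition as loss of fluorescence. The usual nanobody, vhhGFP4, binds so tightly that even dead USP7 rescues almost fully, making good inhibitors look inactive. If that's yours, introduce R35Q, at the arginine just before the conserved framework 2 tryptophan.

Also check the degron: the common ODC/PEST type in d2EGFP is largely ubiquitin-independent, so you'd need a ubiquitin-dependent reporter such as Ub-R-EGFP.

- Spend the first two weeks cloning the R35Q fusion and its inactive C223S version, using USP7's catalytic domain flexibly linked to its activating Ubl4-5 region (full-length if the compounds bind elsewhere). Borrow an mCherry plasmid as a transfection marker.
- Test active, dead and nanobody alone in 96-well plates, with about 15,000 cells and 100 ng DNA per well, varying the plasmid ratio. Aim for at least threefold between active and dead, using the least enzyme that achieves it. If dead stays bright, try E103Q instead of R35Q.
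- Add compounds about six hours after transfection, as eight threefold dilutions from 30 µM in duplicate, with matched DMSO. Include a known inhibitor such as FT671, starting at 1 µM, and read 24 hours later.
- Collect 5,000 live, single, mCherry-positive cells per well and take the median GFP/mCherry ratio.
- Set DMSO to 100% and the dead fusion to 0%, then fit four-parameter curves. Three independent runs take three bookings.

Run the top doses against the dead fusion too, since a drop there flags toxicity or off-target effects. Present the values as cellular IC50s, which will often be weaker than your enzyme numbers.

If there's no window by week four, blot for MDM2 loss and p53 accumulation in HCT116 cells, because large T antigen confounds p53 in 293T.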